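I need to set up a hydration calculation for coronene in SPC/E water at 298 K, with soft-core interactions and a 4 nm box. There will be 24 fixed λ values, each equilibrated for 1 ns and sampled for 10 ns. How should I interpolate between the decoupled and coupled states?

Missed conformers are a common concern, but coronene is rigid. More interesting is that you are making room for something large. If such a change outruns its surroundings, they give way late and waste work. In picosecond insertions, water gets caught inside the solute, which is why those benefit from enveloping distribution sampling, with a negative smoothness parameter and a moving offset to open the cavity sooner.

That lag needs λ to move while the water is still responding. Yours stays fixed, and each window settles for far longer than water takes to rearrange. The enveloping scheme offers no significant benefit for equilibrium hydration.

Use ordinary linear soft-core coupling, turning on Lennard-Jones interactions before charges, and combine the windows with the Bennett acceptance ratio.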